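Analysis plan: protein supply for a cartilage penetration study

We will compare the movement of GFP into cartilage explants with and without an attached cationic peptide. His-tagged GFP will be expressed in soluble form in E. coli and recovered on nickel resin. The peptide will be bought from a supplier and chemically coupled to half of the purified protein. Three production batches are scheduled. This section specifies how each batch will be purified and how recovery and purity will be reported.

We will use standard native purification. Poor nickel capture is a concern when a cationic or amphipathic peptide is part of the expressed protein, where it may mask the tag or promote association with other lysate components. Such fusions can benefit from a long incubation with 0.2% sarkosyl before clarification. In this study the peptide is attached after chromatography, so the column encounters only ordinary His-tagged GFP and no detergent treatment is indicated.

Cells will be lysed on ice in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. The lysate will be centrifuged, filtered and loaded promptly. After washing, protein will be eluted with a gradient to 500 mM imidazole and dialyzed into coupling buffer.

Load, flow-through, wash and eluate samples will be run on SDS-PAGE. Purity will be the GFP band's fraction of the total lane signal, and yield will be total eluted protein multiplied by that fraction. Each batch will be reported separately. Fluorescence per mole will be measured before and after coupling so that explant signals can be compared fairly.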